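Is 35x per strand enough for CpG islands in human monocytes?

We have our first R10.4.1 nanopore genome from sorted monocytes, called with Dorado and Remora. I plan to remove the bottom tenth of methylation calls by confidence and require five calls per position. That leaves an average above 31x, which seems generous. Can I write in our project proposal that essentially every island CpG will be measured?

Count the surviving island sites before promising that. Using one genome-wide threshold, tally positions with at least five calls before filtering but fewer afterward, and divide by all island positions. List those that started below five separately.

Expect filtering to cost roughly a tenth. Mean depth hides this because rejected calls concentrate at particular sites, which more sequencing may not recover. Those sites seem mostly unmethylated, so the survivors can exaggerate methylation. Evidence for the size of the loss is limited and specific to the caller version, so put your own count in the proposal.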